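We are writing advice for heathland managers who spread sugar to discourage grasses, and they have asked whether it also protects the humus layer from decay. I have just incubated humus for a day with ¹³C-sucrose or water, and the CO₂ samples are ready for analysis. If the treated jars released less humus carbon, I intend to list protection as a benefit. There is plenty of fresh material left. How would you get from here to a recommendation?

Withhold the protection claim, and measure gross nitrogen mineralisation alongside respiration. Sugar can replace humus as fuel while microbes keep degrading humus for nitrogen.

Rerun both treatments with companion jars given a small ¹⁵N-ammonium spike. Extract these at 0, 4 and 24 hours for ammonium-N (M) and its excess ¹⁵N enrichment (E), then calculate [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ) for each interval t.

Should this rate climb while humus-derived CO₂ drops, tell managers that the fluxes diverged and protection is unproven. A drop in both supports a brief slowdown, although lasting protection requires long-term field measurements.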